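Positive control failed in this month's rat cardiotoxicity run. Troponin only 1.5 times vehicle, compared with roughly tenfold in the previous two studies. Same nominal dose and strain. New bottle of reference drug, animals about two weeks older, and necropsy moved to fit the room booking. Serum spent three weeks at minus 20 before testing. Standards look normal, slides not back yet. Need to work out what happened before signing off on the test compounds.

I can't sign off on negative test compounds until this is explained. My leading suspect is the moved necropsy, if it changed the interval after dosing. Rat troponin can peak and largely clear within a day, so I'll first compare actual dose-to-bleed times across the three studies.

Next is storage, since three weeks at minus 20 can reduce measured troponin, especially in a frost-free freezer, and fresh standards wouldn't reveal that. Then comes the new bottle, where I'll check salt form, potency and preparation records. Two weeks of age is the least likely cause. I'll also compare absolute values, because high vehicle readings would shrink the ratio.

The slides should separate these best, so I'll ask for the controls to be expedited. The usual lesions would point to timing or storage, while absent lesions would point to the drug or dosing, unless necropsy was too early. Meanwhile, I'll move the serum to minus 80 and rerun some beside an archived positive to check the assay.

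If it's still unclear, I'll compare old and new bottles in a few rats at the original interval, splitting serum between fresh testing and three weeks at each temperature. A timing or storage fault compromises the test compounds' troponin too, so those measurements would need repeating, although their histology may still stand.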